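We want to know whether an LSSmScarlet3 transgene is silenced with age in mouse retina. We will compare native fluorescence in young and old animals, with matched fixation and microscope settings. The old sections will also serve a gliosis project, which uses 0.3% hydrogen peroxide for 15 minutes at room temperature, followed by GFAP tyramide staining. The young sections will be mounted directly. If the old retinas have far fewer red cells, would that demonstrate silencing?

Your groups differ in processing as well as in age. Whenever only one group undergoes chemistry capable of altering the measured molecule, damage on the bench becomes indistinguishable from a biological difference.

In your design, only the old reporter meets an oxidant. That pushes the result in precisely the direction that silencing would, so you could report an age effect in retinas that express the transgene perfectly well. Giving the young sections the same treatment might just leave both groups dark.

You could not claim silencing, because 0.3% peroxide for 15 minutes is enough to eliminate the fluorescence of LSSmScarlet3. The resistance of improved variants to acid and denaturants does not protect them from it. Process both ages together without peroxide, detecting GFAP with a far-red conjugated secondary, or give the gliosis project its own adjacent sections. If you co-stain, first follow the same cells through the entire procedure at unchanged imaging settings, with a buffer-only control, to check that faint cells survive. If the very same sections must be blocked, photograph the reporter in both age groups beforehand, and base the comparison on those images.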